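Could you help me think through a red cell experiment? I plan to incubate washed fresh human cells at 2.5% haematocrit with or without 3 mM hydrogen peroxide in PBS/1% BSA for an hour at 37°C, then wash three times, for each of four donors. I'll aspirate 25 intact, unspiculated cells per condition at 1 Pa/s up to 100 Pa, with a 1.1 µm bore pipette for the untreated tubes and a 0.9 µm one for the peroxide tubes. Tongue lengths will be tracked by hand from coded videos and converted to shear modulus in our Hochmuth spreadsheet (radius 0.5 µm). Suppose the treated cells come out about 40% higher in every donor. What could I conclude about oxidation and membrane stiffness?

The calculation depends strongly on pipette size. In the linearised Hochmuth relation, the modulus equals R²/2.45 multiplied by the slope of pressure against tongue length. For a typical modulus of 6 µN/m, 100 Pa draws a tongue of roughly 2.1 µm into the 0.55 µm radius pipette, but only 1.4 µm into the 0.45 µm one. Entering 0.5 µm for both multiplies the untreated modulus by 0.83 and the treated modulus by 1.23. Identical membranes would therefore differ by about 49%, in every donor, regardless of video coding.

The peroxide exposure is also shorter than it appears. Although 3 mM exceeds the roughly 0.5 mM haem in the suspension, uninhibited catalase should remove most of it within seconds to a few minutes. The treatment is a brief pulse followed by recovery, so little stiffening is plausible.

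The pressure ramp is unlikely to matter, because membrane relaxation takes about 0.1 s against 100 s of loading.

A 40% increase would therefore provide no evidence that oxidation stiffens the membrane. Correcting for radius gives 1.40/1.49, or about 0.94, which is indistinguishable from no change when a 5% error in either bore shifts the modulus by 10%. Both conditions should be measured with the same pipette, in alternating order, with its measured radius entered in the spreadsheet. Testing sustained oxidation would also call for catalase inhibition, for example with about 1 mM azide in both arms, and a methaemoglobin measurement to confirm that oxidation occurred.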